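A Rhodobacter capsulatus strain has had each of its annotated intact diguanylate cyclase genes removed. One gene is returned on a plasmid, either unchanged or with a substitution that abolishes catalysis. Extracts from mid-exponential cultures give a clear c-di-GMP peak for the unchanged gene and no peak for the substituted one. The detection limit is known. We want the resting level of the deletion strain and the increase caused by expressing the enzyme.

Most people would call the mutant reading the resting level and subtract it. Consider, though, what produces each reading.

Let B be the pool maintained by leftover synthesis and degradation. Expressing active enzyme changes it by a, and expressing dead protein changes it by d:

A = B + a, and I = B + d.

Therefore A − I = a − d, which equals a only when d is zero. Yet dead cyclase can push a near-wild-type pool below detection, making d negative and inflating the apparent increase.

Three unknowns require a third measurement. The deletion strain with empty vector gives E = B, so a = A − E and d = I − E. Match inducer, antibiotics and growth phase, and include wild type with empty vector for scale. If I falls below limit L, then d < L − E.

Nor must B be zero, since pseudogenes can yield catalytic domains downstream of premature stops. Test candidates by expression, then by deletion.

Both effects rest on one strain, with mixed results elsewhere, so measure E in yours and confirm it with an independent assay.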